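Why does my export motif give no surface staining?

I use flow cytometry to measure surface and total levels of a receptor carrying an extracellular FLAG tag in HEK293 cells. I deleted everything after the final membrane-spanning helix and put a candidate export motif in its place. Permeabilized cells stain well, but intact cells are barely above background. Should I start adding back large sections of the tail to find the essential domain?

First restore just the nearest native lysine or arginine beyond the helix, if your cut removed one. Such residues help seat the helix, and losing them can strand a receptor in the endoplasmic reticulum despite a working motif. Large add-backs would confound that defect with a domain requirement.

Compare surface-to-total staining for four constructs: bare, motif only, basic residue only, and both. If only the combination reaches the surface, the junction was probably hiding the motif's activity. Support comes from a single receptor, so treat this as a cheap check, and expect that any rescue may be partial.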